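Put the fluorescent dyes on one set of artificial vesicles and they seem to fuse vigorously with their partners. Reverse the labelling and the signal can be feeble, possibly because proteins move dye between membranes without fusion. Replicates and leakage controls in one orientation miss this entirely.

My other reading concerned which layer of a neural network best resembles an auditory brain region. The winner holds across listeners, but changes between a metric that reweights network features and one that leaves them alone.

I take from both that checks can all pass because they all inherit the same early decision.

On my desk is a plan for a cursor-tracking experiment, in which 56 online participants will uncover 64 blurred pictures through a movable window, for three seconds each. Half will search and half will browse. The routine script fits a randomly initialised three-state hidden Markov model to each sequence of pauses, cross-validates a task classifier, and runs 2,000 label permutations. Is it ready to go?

Every permutation inherits one set of fits, so the seed is my labelling orientation or metric. For short eye-movement sequences, the seed can decide significance even after averaging over many images, and permutation cannot show it. Cursor pauses aren't fixations, so here I have only a suspicion. Still, these sequences are short too, and I could end up claiming a task difference that vanishes on refitting.

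One swap won't do, since there are many possible starts. Before running, I'll write ten seeds into the plan and repeat the whole analysis under each, shuffling by participant and checking that shuffled accuracy stays near 50%. I'll report every accuracy, chance level and p-value. If they agree, I can call the computation stable, though not replicated. If significance changes with the seed, I'll report the finding as fragile.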